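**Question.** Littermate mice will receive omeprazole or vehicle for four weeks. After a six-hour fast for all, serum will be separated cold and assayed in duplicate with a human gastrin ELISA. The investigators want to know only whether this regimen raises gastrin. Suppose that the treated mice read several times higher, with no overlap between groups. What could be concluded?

**Model answer.** Feeding raises gastrin, but equal fasting removes that worry.

More interesting is the use of a detector built for one version of a target to measure another. Versions that lack the features it recognises get undercounted, much as a microscopist trained on whole scabies mites passes over their fragments. Human gastrin kits can indeed miss real elevations in mice, possibly through poor recognition of the mouse hormone.

To mislead, however, such undercounting needs a conclusion that rests on an absent difference or on its size. Here the groups separate, and only the direction is wanted. Weak recognition could shrink a rise, but would not create this one, which is also the textbook response to acid suppression.

The investigators should compare log concentrations as usual and conclude that the regimen raises gastrin. They need no additional animals or second assay to answer their question.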